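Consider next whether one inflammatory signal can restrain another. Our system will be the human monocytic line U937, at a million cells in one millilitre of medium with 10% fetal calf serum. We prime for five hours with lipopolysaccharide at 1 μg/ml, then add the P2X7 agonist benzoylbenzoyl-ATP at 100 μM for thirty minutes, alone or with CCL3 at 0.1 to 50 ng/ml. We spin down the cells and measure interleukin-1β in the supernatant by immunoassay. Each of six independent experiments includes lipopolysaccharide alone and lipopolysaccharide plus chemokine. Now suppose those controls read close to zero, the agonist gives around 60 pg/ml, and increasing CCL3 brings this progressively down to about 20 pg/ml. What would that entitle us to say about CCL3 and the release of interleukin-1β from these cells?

If the conclusion proved wrong despite clean controls, the likeliest blind spot would be the wells containing agonist. Near-zero controls show that neither priming nor chemokine releases interleukin-1β alone, but they cannot show whether the agonist ruptures cells. Leaked cytokine, including precursor recognised by the immunoassay, could then pass for regulated release.

For this to explain the result, nonspecific damage would have to supply most of the 60 pg/ml, and CCL3 would have to prevent about two thirds of it. Thirty minutes with 100 μM agonist in serum-containing medium is a brief, moderate stimulus, unlikely to cause widespread lysis of U937 cells. Toxicity from CCL3 is also implausible at these doses and should increase leakage, whereas the signal falls. Lactate dehydrogenase in the same supernatants would check this cheaply.

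A second unseen failure would be CCL3 masking interleukin-1β in the assay, which controls near zero could not reveal. However, there is no reason to expect an unrelated chemokine, at nanograms per millilitre amid abundant serum protein, to block a specific immunoassay.

The results would therefore support saying that CCL3 inhibits benzoylbenzoyl-ATP-induced interleukin-1β release from primed U937 cells in a concentration-dependent manner, by about two thirds at the highest dose. Because CCL3 arrives after priming and acts within thirty minutes, an effect on triggering, processing or release is more likely than one on synthesis. The data do not identify the receptor or the step affected, or establish the same behaviour in primary monocytes.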